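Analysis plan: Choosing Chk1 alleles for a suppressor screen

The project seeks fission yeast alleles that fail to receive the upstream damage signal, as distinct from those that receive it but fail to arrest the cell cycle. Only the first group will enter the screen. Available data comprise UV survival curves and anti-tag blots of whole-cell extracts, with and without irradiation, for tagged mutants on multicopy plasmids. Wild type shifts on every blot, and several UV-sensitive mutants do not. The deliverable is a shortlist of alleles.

Phosphorylated Chk1 can be present at a level too low to form a visible shifted band, particularly under multicopy expression. Wild-type shifts validate detection only at wild-type levels. A shortlist drawn from the existing blots could therefore commit the screen to alleles that still receive the signal.

Measurement. Clear induced shifts will be accepted as positive. Every other allele will be retested as follows.

1. Mutant, wild-type, S345A and vector cultures will be left untreated or irradiated on filters at 100 J/m², then allowed to recover in medium until wild type responds strongly.
2. Cells will be bead-beaten in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT containing orthovanadate and protease inhibitors. Lysates will be cleared at low speed.
3. A 10 mg input in 500 µL will rotate at 4°C for one hour with a depleting amount of mouse anti-tag antibody, then another hour with 50 µL of protein A beads.
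4. After three lysis-buffer washes, beads will be boiled for five minutes in 120 µL of 2× Laemmli buffer.
5. Paired 8% gels, loaded with 55 µL each, will be blotted with fission yeast Chk1 phospho-S345 antibody and rabbit anti-tag, respectively.

Selection. Any reproducible induced phospho-band, however faint, will exclude an allele. A UV-sensitive allele will be shortlisted as having "no detectable S345 phosphorylation" only if the band is absent, recovery is comparable to wild type, wild type responds and negative controls are blank. Alleles with poor recovery will be held for repetition.

Limits. The procedure has been validated on very few mutants and addresses only S345. Any UV-resistant allele that scores negative will prompt a review of sensitivity. Candidates will be rechecked after integration, because copy number can change their behavior.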